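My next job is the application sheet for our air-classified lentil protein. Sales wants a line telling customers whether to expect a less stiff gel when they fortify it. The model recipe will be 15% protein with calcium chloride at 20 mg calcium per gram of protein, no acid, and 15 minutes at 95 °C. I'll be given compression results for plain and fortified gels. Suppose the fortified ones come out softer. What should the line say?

Dashing off "calcium reduces stiffness" would give customers a claim that compression cannot support. In this lentil system, calcium lowers hardness, a large-deformation property, with no clear change in the small-strain modulus, G′. So I need replicate plain and fortified gels from one batch, with G′ measured alongside hardness, within the linear strain range at 1 rad/s. I'll also cut them open and look at the faces. The sheet will say "calcium chloride lowers compression hardness in this recipe," and I'll write the stiffness line from the G′ results.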